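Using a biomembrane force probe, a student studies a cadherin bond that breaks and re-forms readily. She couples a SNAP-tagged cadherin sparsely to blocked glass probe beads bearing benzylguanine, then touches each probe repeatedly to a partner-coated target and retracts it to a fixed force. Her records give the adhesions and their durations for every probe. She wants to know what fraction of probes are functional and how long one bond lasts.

**1. Most people would first count every probe that ever adhered and compare it with protein-free probes. Why is that insufficient?**

A probe can adhere once and never again, probably because retraction plucks adsorbed cadherin from the blocking layer. Such probes swell the functional fraction, and their adhesions may end early through anchor failure. Protein-free probes have nothing to pluck off, so they cannot reveal the problem.

**2. Which control would reveal it?**

She should omit benzylguanine while keeping the blocking, the complete cadherin fusion, the washes and the assay unchanged. Adhesions above the protein-free background then point to uncoupled protein. The effect is known only qualitatively, from an actin-binding protein, so she must measure its frequency herself.

**3. Which probes should enter her results?**

Only those with at least two separate loaded adhesions count as functional, after enough touches to expect about six. If controls qualify, she needs better washing or a stricter cutoff. Probes that adhered once are reported separately and remain among those tested, with their durations excluded. With about 10% of probes functional, she takes lifetimes from repeaters that show only single-step release across tens of adhesions.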